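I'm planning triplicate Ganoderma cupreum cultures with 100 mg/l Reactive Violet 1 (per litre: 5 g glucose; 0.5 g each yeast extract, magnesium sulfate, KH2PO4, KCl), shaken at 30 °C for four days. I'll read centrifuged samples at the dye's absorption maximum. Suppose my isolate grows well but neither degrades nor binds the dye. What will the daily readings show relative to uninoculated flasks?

With degradation and binding excluded, the dye stays in solution, so the question is whether anything else changes its colour or the background.

The medium is the first candidate. Your small amount of KH2PO4 buffers poorly, and a fungus growing on glucose can lower the pH to roughly 3.5–4.5 while the uninoculated flasks stay put. Reactive Violet 1 is a copper-complexed azo dye, so acid and secreted chelators such as oxalate could in principle shift its spectrum. However, the copper is held tightly, and the sulfonate groups remain ionised throughout that range. A large change would probably need stronger acidity or much more chelator than I would expect from 5 g/l glucose in four days. The magnesium and potassium salts are too dilute to salt out the dye, and hydrolysis of its reactive group leaves the chromophore intact.

The culture could also add absorbance. Yeast extract and fungal pigments absorb mainly in the ultraviolet and blue, however, and should contribute perhaps a few hundredths near 550 nm, against a dye absorbance of roughly one or more. Centrifugation removes the scattering mycelium without sedimenting dissolved dye.

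That leaves the vessels and handling. Such a soluble anionic dye has little affinity for glass or polypropylene. Evaporation may concentrate it by a few percent, and cotton plugs could take up a little if splashed, but both apply equally to your controls.

You should therefore see essentially flat daily readings that match the uninoculated flasks to within a few percent, giving about zero decolourisation despite good growth. A final pH reading and a full spectrum would confirm that the peak has not moved. A large, progressive fall would indicate that your isolate does bind or transform the dye.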